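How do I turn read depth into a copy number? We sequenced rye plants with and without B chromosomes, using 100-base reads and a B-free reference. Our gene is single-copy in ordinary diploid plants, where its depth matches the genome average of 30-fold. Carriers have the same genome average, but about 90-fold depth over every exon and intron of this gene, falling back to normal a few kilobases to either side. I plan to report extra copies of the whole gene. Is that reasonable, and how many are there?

Your reading is reasonable, and there are about four extra copies.

Depth becomes a poor guide to gene structure when the excess is limited to exons. That can mean either intronless retrocopies or complete copies whose introns are too divergent to align, and separating them takes long reads or junction evidence. Your introns rise just as much as your exons. The extra introns are therefore present and their reads are aligning, so the ordinary depth analysis will do.

1. Normalize each plant by dividing its depth at the gene by its genome-wide mean. Your carriers give 90/30 = 3, and your noncarriers give 30/30 = 1.

2. Divide the carrier value by the noncarrier value to get the ratio R. Tabulate exons and introns separately so that readers can see that both give 3. Poor noncarrier coverage would inflate this ratio, but yours sits at the genome average.

3. Convert the exon ratio to extra copies with 2R − 2, which applies to a single-copy diploid locus. Here, 2 × 3 − 2 = 4, in addition to the usual two. This is a count per diploid genome, so you need each plant's B chromosome number before expressing it per B.

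4. Take the continuous stretch of raised depth as the approximate duplicated region. It covers the whole gene and some flanking sequence.

5. Confirm that the pattern holds in each carrier individually, and look through the alignments for anything that a complete duplicate would not explain.

You can then write that carriers have approximately four additional copies spanning both exons and introns. Introns that align this well are consistent with a fairly young duplication, although depth does not tell you whether the copies function. You do not need further sequencing to support the statement you planned.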